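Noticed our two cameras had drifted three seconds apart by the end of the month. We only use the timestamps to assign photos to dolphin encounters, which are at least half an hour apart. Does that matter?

No, three seconds won't affect which encounter a photo belongs to when they are at least half an hour apart, so there is nothing to correct. If you assign photos automatically from logged start and end times, allow a minute either side to catch the first and last frames.

Set both cameras to your GPS or phone about once a month, and check them after daylight saving changes or a long spell without a battery. Photographing the GPS clock with each camera at the start of a field day gives you the offset if you ever need it.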